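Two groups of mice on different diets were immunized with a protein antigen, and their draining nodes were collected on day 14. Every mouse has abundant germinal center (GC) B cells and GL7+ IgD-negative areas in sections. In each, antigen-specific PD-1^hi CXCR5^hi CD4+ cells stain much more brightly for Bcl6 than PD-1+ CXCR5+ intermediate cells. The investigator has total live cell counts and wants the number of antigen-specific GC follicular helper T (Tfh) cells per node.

A cytometer samples a node's cell suspension. If H of L live single events fall in the antigen-specific high gate, and the node yields N live cells, the estimated number in that gate is N × H / L.

Equating this with GC-Tfh cells depends on how the gate was filled. Priming can put cells there before GCs form, with merely intermediate Bcl6. Later differentiation with B cells produces mature cells with far more. Thus H = E + M, where E counts early cells and M counts mature ones. Before GCs exist, E dominates and the label is wrong.

Here, every animal has GCs, and high-gate Bcl6 is well above intermediate. The gate therefore has its conventional meaning, and taking H ≈ M gives:

GC-Tfh cells per node ≈ N × H / L.

Calculate this for each mouse with the same boundaries, and compare diets using mice as replicates. Labs report differing Bcl6 kinetics, so recheck intensity and GC status if you add other harvest days. The present counts need no adjustment.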